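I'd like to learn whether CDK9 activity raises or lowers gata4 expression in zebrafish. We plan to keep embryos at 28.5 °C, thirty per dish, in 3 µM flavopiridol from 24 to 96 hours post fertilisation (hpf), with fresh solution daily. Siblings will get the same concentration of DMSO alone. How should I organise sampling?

Solvent effects are the usual worry, but your matched siblings cover those. I'd think harder about the three days of exposure. In living systems, the early effect of steady interference may not last. In the marine microbe Schizochytrium, engineered gene silencing weakens as cultures age, even with a promoter chosen for steady output.

Your oldest larvae may likewise no longer be inhibited. Despite daily dosing, phosphorylation of CDK9's target, Ser2 of RNA polymerase II, can recover by 96 hpf while Cdk9 protein rises, possibly through feedback. Meanwhile, gata4 goes from reduced to elevated, so the endpoint alone would suggest that CDK9 represses it.

Collect RNA and protein from both groups within the first few hours, then daily through harvest. Blot for phospho-Ser2, Cdk9, a loading control and, if possible, total polymerase II. Take gata4's direction from the earliest samples with phospho-Ser2 clearly below same-age controls.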